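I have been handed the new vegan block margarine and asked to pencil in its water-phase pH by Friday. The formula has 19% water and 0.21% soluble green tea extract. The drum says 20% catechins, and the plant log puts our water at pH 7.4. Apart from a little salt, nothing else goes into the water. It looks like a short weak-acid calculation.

But what is the other 80% of that drum? Catechins survive best in acid, so the supplier may have added some, and our water has little buffering to resist it. Calculating from catechins could leave me at least two units high. I need the pH of the whole powder at 0.21%/0.19, or about 11 g/L. I will pencil in just over 4, tentatively, since that expectation comes from only one product. Tomorrow I will check the specification for acids and measure 1.1 g in 100 mL of plant water.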